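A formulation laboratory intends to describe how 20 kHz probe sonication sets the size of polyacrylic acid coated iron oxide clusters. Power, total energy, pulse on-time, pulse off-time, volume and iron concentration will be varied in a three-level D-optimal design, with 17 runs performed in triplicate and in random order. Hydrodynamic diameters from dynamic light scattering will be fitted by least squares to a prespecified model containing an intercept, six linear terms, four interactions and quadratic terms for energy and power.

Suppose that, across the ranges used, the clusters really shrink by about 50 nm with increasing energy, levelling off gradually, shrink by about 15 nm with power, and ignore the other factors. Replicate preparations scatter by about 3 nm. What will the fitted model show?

Thirteen coefficients fitted to 17 distinct settings leave only four degrees of freedom for lack of fit, which raises the question of whether the model will simply follow noise. That would matter if the effects were comparable to the scatter, or if the terms had been picked after seeing the data. Here the terms are fixed beforehand, and triplication gives 51 observations, with 34 degrees of freedom for pure error. Each setting's mean is uncertain by about 3/√3, or 1.7 nm, against real changes of 50 and 15 nm. In a reasonably balanced D-optimal design, the unnecessary terms will add only a nanometre or two of prediction error, so overfitting will not change the conclusions.

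The fit will therefore recover the real behaviour. Energy will dominate, with a negative linear coefficient of roughly 25 nm on a scale coded from −1 to +1, and a positive quadratic term describing the levelling off. Power will have a smaller but clearly significant negative coefficient of roughly 7.5 nm. On-time, off-time, volume, iron concentration and the interactions will lie near zero, although one may occasionally reach significance by chance with a trivial magnitude.

The residual standard deviation should be close to 3 nm and R² above roughly 0.95. Within the tested ranges, predictions should be good to a few nanometres, so the laboratory can set cluster size mainly through energy and adjust it with power.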